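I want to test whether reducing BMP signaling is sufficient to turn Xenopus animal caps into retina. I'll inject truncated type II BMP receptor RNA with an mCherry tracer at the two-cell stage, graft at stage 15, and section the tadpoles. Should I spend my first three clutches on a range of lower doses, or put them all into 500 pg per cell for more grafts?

A sufficiency claim depends on your intervention doing just one thing. Inhibitors tend to lose that property as exposure rises, and the extra effects look like more of the intended one. In assays of autophagy, the cell's recycling system, long drug treatments can alter reporter counts even in mutants lacking autophagy, so a shorter, incomplete block is preferable.

Your equivalent of that mutant response is a fall in Activin/Nodal–Smad2 signaling. At 500 pg, the receptor can hit it harder than BMP, probably because the pathways share components. Dual blockade promotes retina in caps, so extra grafts could just strengthen a false claim. Other labs' findings are mixed, so check in your own embryos.

Take the dose range: 0, 30, 60, 125, 250 and 500 pg per cell. At stage 15, blot for phospho-Smad1/5/8, phospho-Smad2, both totals and a loading control. Phospho-Smad2 is faint, so use phosphatase inhibitors and load 20–75 µg. Graft at the dose that best inhibits BMP while phospho-Smad2 stays within control variation. None may qualify, in which case try 10–20 µM dorsomorphin and measure both pathways again.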